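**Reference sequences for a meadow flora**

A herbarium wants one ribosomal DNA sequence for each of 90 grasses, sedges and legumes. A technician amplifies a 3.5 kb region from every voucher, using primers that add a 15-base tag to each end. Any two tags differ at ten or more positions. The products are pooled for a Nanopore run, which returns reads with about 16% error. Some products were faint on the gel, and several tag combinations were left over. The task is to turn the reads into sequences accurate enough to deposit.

The most consequential choice is how closely a read must match its tags. Match strictly, and make up any shortage by further sequencing.

A spacing of ten appears to permit four edits, since 2 × 4 + 1 is less than ten. That reasoning assumes the software has found the true tag and that the tag contains no more than four errors. Neither is assured in noisy reads, and indels can shorten the distance between tags. Legume reads can therefore enter a sedge's bin and corrupt its consensus. Although four edits may double or triple the yield, average error can rise about tenfold, to some 70 errors per amplicon.

Use the following procedure.

1. Accept a read only when both tags match within two edits. Primer matching has its own tolerance.
2. Remove reads of poor quality or unexpected length. Require 30 survivors per voucher, and plan for at least 100.
3. For vouchers below 30, try three edits. If that fails, sequence them again instead of allowing four.
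4. Cluster each bin or search it against a local reference library. Other plants from the pool point to crossover. Fungal reads may come from the leaf itself, and tighter matching will not exclude them.
5. Build and polish each consensus.

To check depth, repeatedly draw random sets of, for example, 30, 100 and 300 reads from a few abundant vouchers. Compare each resulting consensus with an independent reference, both counting and ignoring indels. Good sequences approach 0.1–0.2% error. If accuracy is still improving at the planned depth, collect more reads.

These thresholds have narrow support, drawn from R9 chemistry. Confirm them by sorting at several settings and staying below any jump in the share of reads assigned to unused combinations. Recalibrate for cleaner reads, different tags, or software that removes foreign reads before assembly.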